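Materials chosen to hold a specimen can also bind the molecules used to examine it, since many slight attractions add up. Microbiologists who embed cells in agarose before attaching a fluorescent label get a brighter background, possibly because the gel keeps some dye. Faint cells disappear against it, and the population looks less active than it is. Any support in close contact with a reagent may interfere in this way.

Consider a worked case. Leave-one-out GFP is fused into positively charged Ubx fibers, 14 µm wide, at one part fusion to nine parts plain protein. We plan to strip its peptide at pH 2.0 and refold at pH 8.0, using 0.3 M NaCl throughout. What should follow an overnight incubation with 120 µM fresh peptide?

The fiber corresponds to the gel, and the stripped sensor to the dye. The consequence differs, because retained dye still shines, whereas an obstructed sensor cannot light up. Expect no appreciable recovery, which is easily mistaken for acid damage. Nor can we add the support afterwards, as microbiologists can, since the sensor is built into it.

The likely obstruction is an attraction between positive Ubx and the negative residues bordering the emptied pocket. Weaken it by including 1.0–1.25 M NaCl in the acid bath and in all three phosphate washes used for refolding. Sensing then returns. Raising salt only to 0.5 M achieves little, while 1.5 M buries the response in background.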